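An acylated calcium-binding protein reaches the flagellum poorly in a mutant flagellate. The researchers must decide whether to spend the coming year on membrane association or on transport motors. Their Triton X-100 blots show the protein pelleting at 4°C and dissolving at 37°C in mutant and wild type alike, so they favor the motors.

Model the insoluble fraction as f = 1/(1 + exp[(T − M)/w]), where T is temperature, M is the release midpoint and w is the transition width. Weaker association lowers M. Far below both strains' midpoints, both fractions approach one, and far above, both approach zero. Matching extremes therefore cannot exclude weakening, which shows at intermediate temperatures.

Before choosing motors, pilot wild type around 20°C, a provisional value, and fix the temperature and time where release just begins. Compare pellet/soluble ratios there by Welch's t-test, with at least three biological replicates. A lower mutant ratio keeps membrane association in contention.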